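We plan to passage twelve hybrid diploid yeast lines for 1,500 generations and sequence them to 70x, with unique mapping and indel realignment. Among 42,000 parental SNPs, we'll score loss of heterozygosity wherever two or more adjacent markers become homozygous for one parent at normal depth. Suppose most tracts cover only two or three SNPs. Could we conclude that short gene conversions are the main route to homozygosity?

Most people would first ask about deletions, but your requirement for normal depth argues against those. My concern is that you'll inspect a huge number of mostly unchanged things and take every disagreement with the starting state as an event. Even occasional misreadings can then outnumber real changes. In daily images of developing mouse cortex, for instance, a synaptic spot that merely shifts position gets counted as one lost and another gained, inflating turnover.

Your unchanged things are the markers that stay heterozygous. Requiring a neighbour to agree helps less than it seems, because nearby SNPs share reads and can share alignment errors. False calls would collect in the shortest class, producing just the result you describe, so it wouldn't establish a mechanism.

Even with your depth and processing, tracts of fewer than ten SNPs, especially two or three, can be artifacts, probably of diploid genotyping. Count only runs of at least ten, before merging nearby runs, and list the rest as unconfirmed. Then sporulate several lines and sequence all four spores of a tetrad from each. Real tracts segregate 4:0, whereas 2:2 or an occasional 3:1 means the diploid was still heterozygous. Group tracts by SNP count and adopt the smallest cutoff at and above which contradictions disappear. Report shorter tracts separately, and only those confirmed by spores or Sanger sequencing.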